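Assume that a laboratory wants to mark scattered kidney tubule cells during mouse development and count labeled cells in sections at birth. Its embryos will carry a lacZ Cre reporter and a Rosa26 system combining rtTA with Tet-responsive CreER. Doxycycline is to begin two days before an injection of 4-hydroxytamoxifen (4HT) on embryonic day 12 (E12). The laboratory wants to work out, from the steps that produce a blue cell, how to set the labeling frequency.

A hasty reading would blame blank sections on insufficient 4HT, although the cells might have had too little CreER to activate.

Follow the sequence. Doxycycline enables rtTA to drive CreER expression, 4HT activates CreER, and recombination permanently switches on the reporter. The count therefore depends on both drugs, and a 4HT series tests only the second.

The first step cannot be taken for granted. In retinal ganglion cells, this system labels few or no cells if doxycycline starts after about E5, even with high-dose 4HT. Silencing and insufficient exposure are possible explanations, neither established. Whether kidney behaves likewise must be tested.

It follows that the start date should vary first. Time starts from the plug at E0, E2–E4 and E10, holding the doxycycline concentration and the E12 injection constant.

Earlier exposure has a cost, however. In retina, starting at conception permits some recombination without 4HT. Each schedule therefore needs doxycycline-only litters, and labeled cells in those mean that recombination cannot be dated to the injection.

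Select a start that gives countable tubule cells with unlabeled controls, then adjust doses for frequency.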